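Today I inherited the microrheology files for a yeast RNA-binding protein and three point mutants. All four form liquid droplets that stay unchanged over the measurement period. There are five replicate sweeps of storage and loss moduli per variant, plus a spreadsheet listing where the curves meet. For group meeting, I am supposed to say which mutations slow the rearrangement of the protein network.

I could just invert the spreadsheet column, but what would I be ranking? That gives the relaxation time for a single Maxwell mode. If a faster, presumably conformational mode has more than about a quarter of the slow mode's viscosity, the answer lands nearer the fast time. A mutant could look severalfold quicker merely because its fast mode carries more weight.

So I need the full curves. With ω in rad/s, I will jointly fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], using two modes with shared, nonnegative viscosities and times, τ₀ < τ₁. I will minimize log residuals from several starting points and drop to one mode if the residuals and an information criterion support that.

The slower time, τ₁, is my estimate of network rearrangement. I will bootstrap the replicates and ask for slower sweeps if 1/τ₁ falls below our range. My slide will order the variants by τ₁, show τ₀ and η₀/η₁ too, and mark differences within uncertainty as unresolved.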